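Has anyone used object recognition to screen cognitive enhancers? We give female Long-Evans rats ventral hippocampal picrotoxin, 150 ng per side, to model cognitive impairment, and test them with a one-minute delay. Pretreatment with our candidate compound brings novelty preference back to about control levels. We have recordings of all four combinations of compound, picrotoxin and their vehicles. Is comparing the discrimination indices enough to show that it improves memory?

No, because your compound might be suppressing seizures or restoring exploration. That picrotoxin dose has a subconvulsive reputation, yet it can leave most rats with seizure-related signs and reduce their study of the sample objects, even in a task with nothing aversive. Relieving either problem could raise the index without improving memory itself.

Have someone blind to treatment score all four conditions for wet dog shakes, facial twitches, wild running, clonus and lost posture. Then compare sample exploration and line crossings. If preference returns as signs fade or sampling recovers, report restored novelty preference with those alternatives attached. Dropping only the rats that convulsed leaves the milder cases in.

For a stronger screen, look for a dose that impairs discrimination without either problem, which may mean going below 100 ng. You would need electrical recordings to exclude hidden seizures. Before locating the effect, include counterbalanced muscimol, as the dorsal hippocampus can matter even at your delay.

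This warning rests on male Lister hooded rats, and other groups' findings vary, so confirm it in your females.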